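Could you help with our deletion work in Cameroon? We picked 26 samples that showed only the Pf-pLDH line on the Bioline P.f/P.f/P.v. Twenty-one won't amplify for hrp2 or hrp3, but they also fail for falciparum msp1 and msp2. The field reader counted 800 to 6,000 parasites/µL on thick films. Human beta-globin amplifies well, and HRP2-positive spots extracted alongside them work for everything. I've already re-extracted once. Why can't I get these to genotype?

My best bet is that those 21 aren't falciparum. I'd suspect P. malariae, or possibly P. ovale. Both can cross-react on this kit's Pf-pLDH line while leaving HRP2 blank, so picking that pattern can select for them. Both circulate in Cameroon, are easily misidentified on thick films, and would be negative in all four of your falciparum PCRs. Deletions wouldn't explain losing msp1 and msp2, and your controls argue against bad DNA, so don't extract again.

The cross-reaction may not occur everywhere, so check with an 18S genus and species PCR on the existing extracts, covering falciparum, malariae, vivax and both ovale species. Meanwhile, record the 21 as malaria, species unresolved, and have an experienced microscopist reread the slides blind, using thin films if available, looking for band forms or oval, stippled red cells.

If another species comes up alone, report it as such and remove those samples from both the numerator and denominator of your deletion estimate. Have any ovale patients assessed for primaquine to prevent relapse. If falciparum comes up weakly, alone or mixed, there is probably too little for single-copy targets. Try more template or a multiplex hrp2/3 qPCR with a single-copy parasite reference, and call them indeterminate if that reference fails. If even genus PCR is negative, suspect false RDT lines plus slide artefacts, or mismatched cards, and check reading times and sample IDs.

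Include the other five in the species run, since mixed infections are common. Only call a deletion where falciparum is confirmed, two single-copy genes amplify and the target fails twice.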